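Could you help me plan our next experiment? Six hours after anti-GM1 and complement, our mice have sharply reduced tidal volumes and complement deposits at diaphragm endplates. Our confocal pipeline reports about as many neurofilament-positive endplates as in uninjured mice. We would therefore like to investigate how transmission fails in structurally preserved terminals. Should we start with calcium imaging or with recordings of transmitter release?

First establish that those terminals are structurally preserved. Neurofilament can shatter after this injury yet remain stainable, so a positive endplate may hold only debris. Reopen the stacks under coded names and select at least 100 endplates per animal on bungarotoxin alone. Sort their terminals into continuously branched, fragmented and unstained, checking gaps across planes. Compare each animal's continuously branched terminals as a percentage of all three classes. If that percentage falls after injury, design your follow-up around cytoskeletal damage as well as transmission failure.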